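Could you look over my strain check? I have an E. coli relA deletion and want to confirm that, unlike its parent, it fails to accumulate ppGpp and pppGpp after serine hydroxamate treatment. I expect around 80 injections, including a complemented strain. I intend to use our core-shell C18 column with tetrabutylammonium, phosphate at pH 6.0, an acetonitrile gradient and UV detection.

A missing peak could falsely confirm your mutant, since this assay misses pppGpp and resolves even induced ppGpp poorly. On at least one such column, E. coli extracts also bring ppGpp splitting after 30–50 runs, despite a reported 250-run lifetime.

Keep the column and restore the shape with routine washes of 50 mM EDTA at pH 8.0, provided it tolerates that pH. Flush with mostly water on either side.

Washing will not make either alarmone reliably quantifiable, so judge the phenotype by a separate strong anion-exchange run, with the starved parent as your positive control.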